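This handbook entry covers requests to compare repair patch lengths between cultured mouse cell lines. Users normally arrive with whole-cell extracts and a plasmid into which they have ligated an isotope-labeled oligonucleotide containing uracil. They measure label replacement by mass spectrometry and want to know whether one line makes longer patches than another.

Test every new extract on both relaxed and negatively supercoiled plasmid. Ligation alone gives relaxed DNA, which hides most patches over two nucleotides in frog egg extract. Evidence is limited and the effect appears modest in human extract, so check mouse extracts directly.

1. Prepare several downstream sequences, labeling each flank separately. GC content affects length, and downstream labels cannot reveal upstream excision.
2. Divide the exonuclease-cleaned DNA. Incubate half with gyrase and ATP for about three hours at 37°C, and mock-treat half, so that only topology differs.
3. Phenol-extract and precipitate both to remove the enzyme.
4. Verify supercoiling on an intercalator-free or chloroquine gel, because ethidium separates the closed forms poorly.
5. Assay both together, starting near 150 nM plasmid and 1.5 µg/µl protein. Leave lesions uncut, since pre-incision favors short patches.
6. Confirm complete repair over time and try a second protein concentration, which can shift the distribution.
7. Divide each product peak height by the total for all repair products. Compare lines only at matched topology, sequence and concentration, since each can alter the answer.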